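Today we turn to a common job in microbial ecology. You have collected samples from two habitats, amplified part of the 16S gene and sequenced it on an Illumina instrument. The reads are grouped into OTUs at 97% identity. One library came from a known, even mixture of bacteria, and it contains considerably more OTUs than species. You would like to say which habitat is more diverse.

Picture the rank abundance curves. The mixture has a high plateau of true members followed by a tail of artefacts. Cut just below the plateau and you get the right answer. A natural community, however, has real organisms all along its tail. Transfer that cut and you might lose half the observed richness. How much of that loss is real remains uncertain, because nobody knows the true count.

So begin mildly. Discard OTUs seen only once or twice, and then those under 0.005% of the entire dataset. Without looking at habitat labels, count what each sample keeps at stricter and looser settings. Ease off if believable OTUs that are plentiful in a few samples disappear.

Now use the mixture to diagnose faults. Are its members all there? Are the extras stitched from different parents, indicating chimeras? Do they match other libraries, suggesting contamination? A lingering several-fold excess calls for contamination checks and different software. QIIME 1 uclust can leave hundreds of spurious OTUs, while UPARSE, mothur and denoisers generally do much better.

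Only then rarefy and ask whether the habitat difference holds across settings.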